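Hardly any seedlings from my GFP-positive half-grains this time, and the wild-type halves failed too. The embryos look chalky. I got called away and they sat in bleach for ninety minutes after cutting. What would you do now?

I would start again with fresh grain. Ninety minutes in bleach after cutting almost certainly killed the embryos, which explains the chalky look and why the wild type failed too. Nothing here points to a problem with your GFP line.

This time, sterilise the grains whole. Give them 30 to 60 seconds in 70% ethanol, then 10 to 15 minutes in about 1% sodium hypochlorite with a drop of Tween 20, followed by five sterile water rinses. Cut with a sterile blade, well clear of the embryo. If you must cut and score first, limit the bleach to about five minutes. Put the embryo halves on damp sterile paper at 4°C for two or three days, then move them to about 22°C.

If transgenic grain is scarce, try ten wild-type halves first, alongside ten untreated whole grains. If only the halves fail, ease off the bleach and leave more endosperm. If both fail, check the seed lot and germination conditions.

Move any survivors from this batch to fresh medium, ideally half-strength MS with 1 to 2% sucrose, and give them a week, though the chalky ones are unlikely to recover. Should you be called away again, tip off the bleach and rinse before you go, since grains can safely wait in water.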